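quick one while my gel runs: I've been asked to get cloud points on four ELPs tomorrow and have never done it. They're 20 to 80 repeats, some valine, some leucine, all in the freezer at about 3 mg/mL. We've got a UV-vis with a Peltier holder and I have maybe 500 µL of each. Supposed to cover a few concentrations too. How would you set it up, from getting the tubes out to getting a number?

Follow absorbance at 350 nm while heating at 1 °C per minute, and take the steepest point of the rise as the cloud point.

Thaw on ice and mix until clear. Short leucine ELPs (about 20 to 40 repeats) can stay aggregated even when cold, so bath sonicate those on ice for about 30 minutes or you may spin out your sample. This varies between labs, so check for a pellet. Spin all four cold for five minutes and keep the supernatant. Check concentration by A280 if they contain Trp or Tyr. Use one buffer throughout, usually PBS, since salt shifts the transition. Your stocks are roughly 90 to 350 µM depending on length, so 50, 25 and 10 µM is a sensible series. Find a microcuvette today (about 150 µL, matching the beam height), or make one larger sample and dilute it between runs.

Blank on buffer, cap the cuvette and equilibrate for five minutes. Scout each at 25 µM from 5 to 80 °C at 3 °C per minute, then run slowly over about 10 °C either side of the transition. Allow a full day. Leucine constructs may cloud below room temperature, so load them cold and purge with dry air against condensation. Short valine ones may never cloud, in which case add 1 M NaCl and report that condition.

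Cool after each run, and if absorbance returns to baseline you can reuse the sample. Short leucine ones may not clear, so budget fresh dilutions for those. Repeat one to check reproducibility, using an in-cuvette probe if available because the sample lags the block. Plot cloud point against log concentration, which should give a roughly straight, falling line.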